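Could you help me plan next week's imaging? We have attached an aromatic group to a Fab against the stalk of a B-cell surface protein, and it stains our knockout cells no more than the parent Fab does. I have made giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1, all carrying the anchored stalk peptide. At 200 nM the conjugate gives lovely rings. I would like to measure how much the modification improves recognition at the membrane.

Those rings may overstate recognition. Aromatic conjugates can stick to bare, cholesterol-rich bilayers while sparing cells, which are probably shielded by their glycocalyx. Keep your lipid ratio, but make peptide-free vesicles containing 0 to 5 mol% DSPE-PEG2000. At 200 nM, find the lowest level where the conjugate's rim-to-background ratio falls to the parent's, near 1. Expect about 3 mol%, although that figure rests on a single Fab and needs your titration. Then compare both proteins on coated vesicles with intact, alanine-mutant or no peptide. Only the intact stalk should give rings.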